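Streptomycin's job in leaf experiments is to stop chloroplasts making the proteins that repair a photosystem. According to my reading, it also delays clearance of zeaxanthin, a protective pigment, possibly because the clearing enzyme responds to stalled repair. Fluorescence measurements may give no hint of this. What I take away is that inhibition can spread to a coupled process, which needs its own measurement.

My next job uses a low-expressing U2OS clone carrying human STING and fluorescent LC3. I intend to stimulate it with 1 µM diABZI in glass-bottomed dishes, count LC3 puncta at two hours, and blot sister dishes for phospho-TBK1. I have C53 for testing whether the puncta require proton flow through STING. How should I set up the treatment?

I'm relying on a blocker staying within its job description too. Pore closure corresponds to halted protein synthesis, and STING's movement through the Golgi to pigment clearance. Since movement promotes lipidation, disrupting it would make my case for the channel look stronger than it is.

The leaves can't tell me whether that happens, but it is known that C53 given with agonist can confine STING to pre-Golgi puncta. These still activate TBK1, so my blot would be as falsely reassuring as leaf fluorescence. Published experience is uneven, and I'll look for trapping in a co-treated dish.

First I'll measure the fraction of STING overlapping GM130 every half hour. C53 goes in at the peak, probably 60 minutes, before LC3 puncta emerge, and stays on. Alongside agonist-only and C53-only dishes, I'll verify by confocal microscopy that STING still arrives at the Golgi and departs.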